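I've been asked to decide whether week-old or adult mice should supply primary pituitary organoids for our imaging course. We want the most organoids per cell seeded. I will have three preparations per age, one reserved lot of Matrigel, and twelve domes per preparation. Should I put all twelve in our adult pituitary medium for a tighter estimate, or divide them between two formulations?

Matrigel variability is what everyone will ask about, but a single lot covers the whole job. What bothers me more is choosing between two sources using a procedure developed around one of them. The outsider may be operating far from its best, and replication would only measure that disadvantage more precisely.

I remember something similar in yeast cell-free protein synthesis. Creatine phosphate beats a sugar-derived fuel in desalted extract, probably because desalting removes molecules needed to use the sugar. In crude extract the order can flip, so fuel and extract must be chosen together.

For me, the pair is donor age and medium. With the first option, the pups would look little better than adults, and I might pass over much the more productive source. Factor-rich adult medium suppresses neonatal organoid formation, whereas a reduced one increases it greatly and leaves adult yield apparently unchanged. The young cells may make enough of certain factors themselves, though that is unproven.

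I'll therefore divide each preparation, at 10,000 cells per dome. Six domes get complete medium, and six get our base with just RSPO1, EGF, SB202190 and cholera toxin at the normal doses. I'll count them together before passaging, confirm that the organoids are SOX2-positive and hormone-negative, and pick the best of the four combinations.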